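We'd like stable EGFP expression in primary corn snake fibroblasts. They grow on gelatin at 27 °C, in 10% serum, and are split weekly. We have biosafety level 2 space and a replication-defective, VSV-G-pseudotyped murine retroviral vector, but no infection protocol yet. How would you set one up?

Best answer: You are pairing cool-grown cells with equipment that evolved in a mammal. Conditions that keep a host comfortable can be too cold for imported machinery, so copying them into the delivery step may cost you much of your yield. Loggerhead turtle fibroblasts transduce poorly at 26 °C and better during a night at 37 °C, probably because the vector's enzymes need warmth. I suspect that 27 °C would likewise make your cells seem harder to infect than they are.

Treat infection temperature as a separate choice, and test it, since your cells' heat tolerance is unknown. Expose replicate wells at 40% confluence for sixteen hours at 27, 30 and 37 °C, using one batch of half-strength supernatant with 6 µg/mL polybrene. At each temperature, include vector-free wells with and without polybrene, to distinguish heat injury from reagent toxicity. Then feed everything, return it to 27 °C, and score on days three and seven. Adopt whichever condition yields the most living green cells that resume dividing. If 37 °C harms them, shorten the exposure or use 30 °C.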